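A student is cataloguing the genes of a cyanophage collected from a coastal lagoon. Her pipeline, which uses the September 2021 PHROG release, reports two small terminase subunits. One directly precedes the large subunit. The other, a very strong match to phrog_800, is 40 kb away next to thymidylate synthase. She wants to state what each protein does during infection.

**Question 1. Does the strong match show that the distant protein packages DNA?**

No. It shows family membership, and the family could be misnamed. This role is normally filled once, and the gene beside the large subunit has the better claim. In Kuttervirus, phrog_800 is probably a deoxynucleoside kinase, judging by structural matches, nucleotide metabolism neighbors and a separate terminase pair.

**Question 2. What should she do before renaming it?**

She should compare all her profiles with pdb70, looking for probability above 80%, E-value below 1e-3 and coverage beyond one small domain. She should also read the surrounding genes and check that relatives preserve their order. Location alone cannot decide, because phage genomes are mosaic, and relatives may simply repeat the same label.

**Question 3. What should she report?**

If kinase structures and context agree, she should override the label with "putative deoxynucleoside kinase", recording the original name, release and evidence. This suggests a role in supplying DNA building blocks, which only experiments could confirm. Conflicting or uninformative evidence means reporting the function as uncertain.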